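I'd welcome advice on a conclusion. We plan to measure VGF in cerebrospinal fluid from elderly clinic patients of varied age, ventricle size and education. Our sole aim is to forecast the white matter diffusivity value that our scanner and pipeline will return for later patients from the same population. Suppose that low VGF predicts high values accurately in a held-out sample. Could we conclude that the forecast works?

Reply: This resembles designs in which one incidental characteristic shifts two measurements and makes them seem biologically connected. Large ventricles may dilute VGF while fluid in border voxels raises diffusivity. Anyone claiming a link between synaptic and white matter damage should therefore refit with ventricular volume adjusted for head size.

The effect may well operate in your patients, but it misleads only when the association is taken as evidence about tissue. Your target is the scanner's number, including any contribution from fluid. If ventricles help VGF predict that number, they should help equally in later patients from the same population. So yes, you could conclude that it works. Keep the planned model, and report its held-out error and calibration.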